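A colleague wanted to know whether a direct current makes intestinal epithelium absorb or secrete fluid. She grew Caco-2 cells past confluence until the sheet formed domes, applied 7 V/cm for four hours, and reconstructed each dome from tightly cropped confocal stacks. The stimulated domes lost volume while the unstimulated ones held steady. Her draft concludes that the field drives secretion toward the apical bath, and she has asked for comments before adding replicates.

The conclusion could be backwards. A field can make the surrounding sheet migrate, which probably damages dome rims and lets fluid escape even while transport runs inward. More replicates would repeat that error.

Stop the migration first. On flat monolayers at 7 V/cm, titrate the PI3K inhibitor LY294002 until velocity along the field is near zero. About 25 µM stalls kidney cells and 50 µM reverses them, so Caco-2 needs its own titration. Remove any silicone stencils, which absorb the drug, preincubate for an hour, and perfuse at the same dose. Run field and sham, each with and without inhibitor.

Widen the images to include neighboring cells, because stalling can be patchy. Set one speed cutoff from sham motion, blind to volume, and estimate transport only from domes below it. Report the others separately. Compare baseline-normalized volumes with drug-treated shams, and check whether shrinkage turns into swelling as local speed falls.

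Expect filling, although that expectation rests on one kidney line and one inhibitor. Claim secretion only if stationary, leak-free domes still shrink.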